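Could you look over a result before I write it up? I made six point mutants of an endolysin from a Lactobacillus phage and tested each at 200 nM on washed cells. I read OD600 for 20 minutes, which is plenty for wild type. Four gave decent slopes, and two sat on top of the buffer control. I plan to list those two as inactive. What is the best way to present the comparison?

Rerun the plate for at least three hours first, keeping doses equal. Your two flat mutants could wait over an hour, then lyse quickly and ultimately kill much like wild type.

Once the curves level off, correct for the buffer control's decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with starting and final plateaus A1 and A2, midpoint t0 and width τ. Present two numbers per enzyme: lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ). Describe anything still flat as showing no lysis at that dose within that time.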